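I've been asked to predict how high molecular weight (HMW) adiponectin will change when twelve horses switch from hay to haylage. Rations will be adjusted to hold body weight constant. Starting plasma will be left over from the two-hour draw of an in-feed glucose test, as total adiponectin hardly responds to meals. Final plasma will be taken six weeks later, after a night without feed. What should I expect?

Weight gain is the obvious worry, but the adjusted rations take care of it. I'm less easy about letting an aggregate vouch for one of its components, because whatever stays put muffles whatever moves. When a practised sequence of key presses is changed, people slow down and then quickly adapt, so their average over the whole block probably understates the first jolt.

Here total adiponectin could be muffling a jolt to HMW. If that inflates my starting values, even a harmless forage will seem to lower the hormone.

The direction is something I have to know rather than deduce: the glucose test raises HMW by around 20–50% in two hours, through an unknown mechanism, while the total looks flat. So I expect an apparent decline, and post-test and resting values can't be compared. Nor can I divide out the rise, since about a third of animals don't show it. I'll request a starting draw immediately before the glucose meal, with the same overnight feed withdrawal at both visits.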